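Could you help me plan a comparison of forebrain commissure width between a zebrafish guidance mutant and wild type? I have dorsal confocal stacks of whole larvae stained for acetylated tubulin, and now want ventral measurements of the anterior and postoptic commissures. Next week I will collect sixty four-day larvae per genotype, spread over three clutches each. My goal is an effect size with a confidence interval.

Your estimate depends on exposing many undamaged commissures, so settle the fixative first. Paraformaldehyde would leave you removing eyes and jaws by hand for roughly ten hours. Trichloroacetic acid (TCA) followed by collagenase releases brains by the batch.

Keeping genotypes and clutches separate, fix anesthetized larvae in 2% TCA in PBST (PBS containing 1% Triton X-100) overnight at 4°C. Wash, then rock in collagenase at 1 mg/mL in PBS for 10–20 minutes. When bodies begin to break, or at 20 minutes, wash repeatedly in PBST. Swirl gently in a dish, gather the brains, stain for acetylated tubulin and mount them ventral side toward the objective.

Rehearse on spare wild types and confirm that their commissures are continuous, since digestion damage could pass for a phenotype. Quality relative to dissection has not been measured, so also record losses for each genotype.

Measure widths blind, using fluorescent landmarks because TCA blurs bright-field anatomy. Calculate the difference and its interval from clutch means. Any additional antibody needs a paraformaldehyde control, as some antigens survive TCA poorly.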